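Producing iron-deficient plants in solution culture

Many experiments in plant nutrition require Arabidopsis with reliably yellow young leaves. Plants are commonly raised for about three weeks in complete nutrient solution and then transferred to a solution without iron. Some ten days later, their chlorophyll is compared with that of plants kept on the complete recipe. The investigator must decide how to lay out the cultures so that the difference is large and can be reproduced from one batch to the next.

The key decision is how much solution each plant receives. It seems sensible to fill a vessel with plants so that they consume residual iron quickly, yet doing so produces greener leaves.

The probable explanation lies in the poor selectivity of iron uptake. Deficient roots make more IRT1, a transporter that also carries manganese and zinc, and more NRAMP1, which carries manganese. As these metals build up, yellowing intensifies. Sharing them among many plants limits that build-up. Diluting both has a similar effect, although diluting just one does not.

Begin by calculating the allowance of each metal:

supply per plant = concentration × solution volume ÷ plant number

For severe chlorosis, allow 400 ml per plant and obtain replicates by adding vessels. An allowance of 100 ml still gives clear symptoms, while volumes beyond 400 ml are untested. Use the same allowance for every genotype and treatment, including the iron-supplied controls.

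Next, prepare Hoagland solution lacking only iron, with manganese and zinc undiluted. Sulphate must remain adequate, as sulphur shortage can suppress the uptake response and the yellowing with it. Change all solutions on a common timetable. The influence of renewal has not been established, but leaving solution in place to deplete iron risks depleting manganese and zinc as well.

At harvest, punch discs from young leaves that developed after transfer and extract them in pure acetone away from light. With A denoting absorbance at the stated wavelength in nanometres:

total chlorophyll (µg/ml) = 7.05 × A661.6 + 18.09 × A644.8

Multiplying by extract volume and dividing by disc area gives chlorophyll per unit area. Should symptoms be mild, review density and analyse leaf manganese, zinc and iron before suspecting contamination.

The supporting evidence is narrow, and other effects of crowding may contribute. Try several densities in any new system, and do not assume the same behaviour in soil or grasses.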